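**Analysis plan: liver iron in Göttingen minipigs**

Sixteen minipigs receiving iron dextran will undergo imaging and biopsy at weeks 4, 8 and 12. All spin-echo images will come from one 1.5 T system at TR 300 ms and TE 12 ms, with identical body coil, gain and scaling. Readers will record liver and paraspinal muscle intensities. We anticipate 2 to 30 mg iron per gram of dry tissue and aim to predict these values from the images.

The primary model will be ln(biopsy iron) = a + b × S, where S is undivided mean liver intensity, with animal as a random effect. Predictions will be exp(a + b × S).

We will not normalize to muscle by default. With constant settings, short TR and iron below about 34 mg/g, normalization can contribute more scatter than it cancels. Its modest advantage applies at TR 1200 ms.

Because the supporting evidence is sparse, both predictors will be evaluated on withheld animals. The ratio will replace S only if its percentage errors are smaller.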